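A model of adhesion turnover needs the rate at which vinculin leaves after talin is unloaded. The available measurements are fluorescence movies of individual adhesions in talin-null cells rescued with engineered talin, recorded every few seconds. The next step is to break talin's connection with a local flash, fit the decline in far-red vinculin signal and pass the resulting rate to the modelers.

The usual choice is to insert PhoCl and treat the flash as unloading, but tension need not make it release quickly. The fitted decline then mixes trigger delay, vinculin departure and possibly light damage. Isolating departure imposes three requirements.

First, the link must hold beforehand. With a constant rupture rate, dS/dt = −S/τ, so the surviving fraction is S = exp(−t/τ). For dark AsLOV2-Zdk2 near 10 pN, τ is roughly three minutes, so about 85% of links survive a 30-second load. Sustained loads near 20 pN may be too much.

Second, it must open promptly. This pair responds to repeated 458 nm pulses, starting around 3 mW/cm² with four scan iterations.

Third, it must stay open. In a simple model with rebinding rate k, the fraction still disconnected after a gap Δ is exp(−kΔ). Therefore, choose slow-rebinding V416L and shorten the gaps as needed.

Accordingly, coexpress head–mCherry–AsLOV2(V416L) and Zdk2–YPet–rod, verify dark rescue, and image without 488 nm. Require an unresponsive light-insensitive control. Fit vinculin loss from the observed head–rod separation, treating the rate as a lower bound if separation is comparably slow.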